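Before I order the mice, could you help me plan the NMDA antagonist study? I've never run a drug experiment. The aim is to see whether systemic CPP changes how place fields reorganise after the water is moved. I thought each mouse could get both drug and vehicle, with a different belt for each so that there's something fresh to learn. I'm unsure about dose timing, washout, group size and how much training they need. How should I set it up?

Your crossover is sensible, but I'd use one familiar belt, counterbalance drug order and reward locations, and let the new water location be the fresh learning. A new belt confounds reward learning with forming a new map. Fields can also follow the reward much more on a second belt, even after matched training, which could mask or mimic a drug effect. This varies between labs, so if you need two belts, first check that the first and second give similar reorganisation in undrugged pilots, then counterbalance belt order too.

Allow a week or two for surgical recovery, then about two weeks of training, until mice run 80 or more laps with anticipatory licking on three consecutive days. Habituate them with saline injections, and include a practice reward move, since the first is unusually surprising.

Start with 10 mg/kg racemic CPP intraperitoneally in saline at 10 mL/kg, 60 minutes before recording. The R enantiomer is roughly twice as potent, so check which you buy. Pilot in two or three mice, dropping to 5 mg/kg if running suffers. Record about 30 baseline laps and 50 after the move, then record again at 24 hours, because CPP may affect retention more than immediate reorganisation. Leave about a week between treatments and confirm that baseline performance returns.

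Aim for eight to ten completers, ordering about 14 plus pilots, and refine that using pilot variability. Have someone code the vials, match running speeds in analysis, and treat the mouse as the unit. If first-time learning is your question, use separate groups.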